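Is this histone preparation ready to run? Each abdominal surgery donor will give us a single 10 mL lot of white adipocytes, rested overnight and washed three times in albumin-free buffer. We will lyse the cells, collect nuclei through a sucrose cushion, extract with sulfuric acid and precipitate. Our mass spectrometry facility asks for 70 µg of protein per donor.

Albumin carried over from the medium is the usual concern, but your washes deal with that. I would look instead at the decision to clean up an irreplaceable sample before extracting it. Each separation lets some target escape, and is worthwhile only if it removes something that later steps cannot.

Your nuclear isolation is meant to remove fat and cytoplasm. Yet oil floats off after acidification anyway, most nonbasic proteins precipitate in acid, and a cell that is over 95% fat probably has little cytoplasmic protein to begin with. Meanwhile, going through nuclei can cost half to two thirds of the yield, leaving you below 70 µg. The reason is unknown, and your protocol may lose less.

I would put the whole cells straight into acid. Drain them, add 0.33 M sulfuric acid (try one packed-cell volume), and immediately give five Dounce strokes. Spin at 250 × g for 10 minutes and take off the oil. Resuspend the pellet in its aqueous supernatant, rotate for 2 hours at 4°C, and clear at 100,000 × g for an hour in the cold. Precipitating the supernatant with 25% trichloroacetic acid should give 80–140 µg of protein, about 60–70% histone by Coomassie staining.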